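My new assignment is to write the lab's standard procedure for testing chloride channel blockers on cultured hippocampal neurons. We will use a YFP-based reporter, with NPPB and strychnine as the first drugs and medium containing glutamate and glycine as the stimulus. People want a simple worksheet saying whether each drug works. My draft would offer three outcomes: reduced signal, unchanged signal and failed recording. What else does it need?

I need a box for increased signal, or people will file potentially real chloride under failure. In these neurons NPPB drives the baseline up while cutting the evoked response, and strychnine makes the response to this medium bigger. That means baseline and response need separate columns too.

I'll specify a minimum of 4 minutes in matched vehicle, followed by drug alone and then the stimulus. NPPB can start at 40 μM, with 3–4 minutes to stabilize.

The essential rule is that nobody writes "artifact" beside an increase before rerunning the treatment in 8 mM chloride. Our recipe will swap NaCl and KCl for sodium gluconate (147.5 mM) and potassium gluconate (2.8 mM), with calcium and magnesium chloride staying at 2 mM each. I expect that to remove NPPB's baseline rise, although my grounds are only a few cells, unchecked for pH. Increases that remain will go on to pH and optical troubleshooting.

I'll add the fourth box today, with the instruction, "Repeat in low chloride, and record as probably chloride if the increase disappears."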